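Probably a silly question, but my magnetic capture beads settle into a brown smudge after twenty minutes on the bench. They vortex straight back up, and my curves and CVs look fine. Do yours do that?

That's completely normal. Magnetic beads are much denser than buffer, so they settle within minutes, and the brown is just their iron oxide. Easy resuspension with good curves and CVs means they're behaving well.

Just mix them right before pipetting, and every few minutes while filling a plate, so that each well gets the same number.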